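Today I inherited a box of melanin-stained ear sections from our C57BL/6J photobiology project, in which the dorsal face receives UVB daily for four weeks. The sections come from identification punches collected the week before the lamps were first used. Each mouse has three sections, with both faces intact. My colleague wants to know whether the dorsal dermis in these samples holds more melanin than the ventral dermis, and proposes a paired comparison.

I would hesitate to use the ventral face as a reference for a UVB effect. After repeated exposure of one side, shaded dermal melanin can sink below normal, and the gap between faces then overstates the gain. That question requires unirradiated animals.

These punches, though, were collected before any exposure. Neither face could have responded to the lamps, and my colleague is asking only how the faces differ. The paired comparison answers that directly, with no additional group needed.

I will confirm orientation, outline the dermis on either side of the cartilage, and use the same threshold throughout. I will record melanin-positive area per millimeter of ear length, along with area fraction in case the two layers differ in thickness. Averaging the three sections gives one dorsal and one ventral value per mouse.

Then I will subtract ventral from dorsal for each animal and report the mean difference with its confidence interval, using a paired t test if the differences look reasonably normal. The result describes the natural difference between faces at the punch site.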